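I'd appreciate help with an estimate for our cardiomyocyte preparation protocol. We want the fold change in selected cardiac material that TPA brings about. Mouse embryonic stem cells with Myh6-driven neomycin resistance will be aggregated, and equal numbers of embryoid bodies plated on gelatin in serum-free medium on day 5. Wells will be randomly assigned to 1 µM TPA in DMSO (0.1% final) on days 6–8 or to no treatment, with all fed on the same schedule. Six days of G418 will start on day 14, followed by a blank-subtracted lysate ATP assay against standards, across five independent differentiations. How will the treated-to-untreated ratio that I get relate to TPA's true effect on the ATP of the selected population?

If I picture a cell in a newly attached embryoid body, on day 6 it meets both TPA and DMSO, while its untreated counterpart meets neither. DMSO can promote cardiac differentiation, so I have to ask whether the solvent could earn TPA's credit. That induction typically takes around 0.5–1%, most famously in P19 cells treated from the start of aggregation. This cell sees five to ten times less, for about two days, after early mesoderm commitment. Meanwhile, 1 µM TPA strongly activates and then downregulates protein kinase C. I would expect any solvent contribution to be small, mattering mainly if the ratio lands very near one.

From day 8 the cell is fed just like the controls, and on day 14 it meets G418. Its survival now depends on Myh6 promoter activity, so I wonder whether TPA could change resistance without changing cardiac identity. However, six days of medium changes have passed, so acute signalling should have largely faded. Six further days of selection should kill most noncardiac cells, whose ATP disappears quickly. At lysis, the survivors are twelve days past treatment, and lasting differences in their number, size or ATP content all belong to the effect being asked about.

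I therefore expect the treated-to-untreated ratio to approximate TPA's true fold effect on the selected population's ATP, without substantial bias in either direction. I would calculate it within each differentiation and take the geometric mean of the five. Strictly, it describes TPA delivered in 0.1% DMSO, and vehicle wells would be worthwhile for defending a change of only 10–20% or so.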